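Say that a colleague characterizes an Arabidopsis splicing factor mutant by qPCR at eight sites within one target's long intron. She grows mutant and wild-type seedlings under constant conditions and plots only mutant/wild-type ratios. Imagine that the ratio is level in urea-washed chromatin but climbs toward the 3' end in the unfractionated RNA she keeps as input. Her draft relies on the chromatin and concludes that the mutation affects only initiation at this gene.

The draft's conclusion is premature. An initiation-only claim needs flat ratios in both fractions and an unchanged independent splicing estimate. Chromatin can lack an expected slope, perhaps through retained lariats, though that mechanism has not been demonstrated.

The crucial missing figure is wild-type total RNA by itself, calibrated against genomic DNA. If it slopes down from 5' to 3', degradation of lariats is faster than elongation. Her climbing ratio then means slower splicing, as long as both speeds match between genotypes. If it is level or slopes up, she should allow for cancellation, and faster splicing becomes a candidate.

She should then fit both ratios to S(x) = F × [(L − x)/v + 1/ks + f × x/kd], where x is position and L length. F, v, ks and kd represent initiation, independently constrained elongation, splicing and lariat degradation. The lariat fraction f is 1 for input and shared across genotypes for chromatin. She should compare zero chromatin f, fitted f and genotype-specific kd.

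The revision should report altered splicing if those fits agree in direction with the spliced/unspliced ratio multiplied by each genotype's measured mRNA decay rate.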